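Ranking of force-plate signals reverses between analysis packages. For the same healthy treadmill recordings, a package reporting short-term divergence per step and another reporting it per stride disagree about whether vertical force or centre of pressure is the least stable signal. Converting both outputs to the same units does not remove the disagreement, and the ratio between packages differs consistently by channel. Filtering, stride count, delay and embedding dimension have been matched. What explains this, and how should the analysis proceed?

The likeliest explanation is that the packages fit different portions of the divergence curve. "Per step" often means a fit over 0 to 0.5 stride, and "per stride" a fit over 0 to 1 stride. Unit conversion rescales every channel equally, so it cannot fix this. Vertical force tends to bend after about 0.5 to 0.75 stride, mediolateral centre of pressure after 1.5 to 2, and fore-aft later still, though timings may vary with your setup. The longer window therefore includes vertical force's plateau, lowering its slope, while centre of pressure is still climbing and can overtake it.

To check, export the curves from both packages for one recording and overlay them on the same axes. If they coincide, refit both over identical windows and the disagreement should disappear. Check whether the first few samples are included, since that initial jump is sensitive to noise.

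If the curves differ, compare time normalisation (each stride separately or the whole series), the temporal exclusion for neighbours (usually at least one stride), and the algorithm itself, including the number of neighbours. Change one setting at a time. If either package hides its curves, use an open Rosenstein implementation to reproduce each output.

Then process everything with one implementation and one fitting rule. A practical option, unless a slow climb dominates, is to extend each curve to its plateau and fit between the first crossings of 10% and 90% of the rise from starting value to maximum. It isn't proven more reliable, so vary the thresholds and keep step or stride fits for comparison with published values. Report the window and units separately, and show the curves with their fits. Compare conditions within each signal, because a ranking that depends on the window doesn't establish that either signal is inherently less stable.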